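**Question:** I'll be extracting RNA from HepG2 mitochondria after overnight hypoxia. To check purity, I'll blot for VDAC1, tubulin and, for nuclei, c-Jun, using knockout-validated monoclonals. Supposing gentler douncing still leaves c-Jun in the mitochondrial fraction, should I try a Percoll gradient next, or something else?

**Best answer:** Many would blame antibody cross-reactivity, but knockout validation makes that a poor bet.

Consider instead that you're equating one marker with one place. When the accepted map of a marker is incomplete, everything off the map gets misattributed. Neuroscientists using Slc6a4-Cre to eliminate thalamic neurons in newborn mice also lose cortical neurons, probably because the driver marks those too at that age.

Your unmapped site is the mitochondrion. Its signal would be blamed on nuclei, and a gradient would sacrifice RNA to chase it.

Both c-Jun and Jun-D localize to HepG2 mitochondria, so their bands leave purity unresolved. Try histone H3 next. Run 15–20 µg per fraction, keeping the dye front on the gel, and verify strong nuclear staining. If the mitochondrial lane has enriched VDAC1, weak tubulin and virtually no H3 on long exposure, extract your RNA. If H3 is clear, repeat the 720 × g spin for 7 minutes.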